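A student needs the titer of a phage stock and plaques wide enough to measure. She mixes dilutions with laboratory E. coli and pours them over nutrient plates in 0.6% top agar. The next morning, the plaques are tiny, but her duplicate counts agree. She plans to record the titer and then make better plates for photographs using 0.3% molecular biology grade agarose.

**What would she get wrong by recording that titer now?**

She could understate it severalfold. Overlays of 0.5–0.75% can reduce both the size and the number of visible plaques. Duplicates share this bias, so their agreement cannot expose it.

**Is agarose the best remedy?**

Probably not. At the same low percentage, it can give plaques half as wide as ordinary agar does, or smaller, and fewer of them. Its stronger gel is thought to hinder phage movement. She should begin with 0.3% bacteriological agar, or 3 g per liter of broth, over a 1.5% base.

**How can she tell whether the new overlay is soft enough?**

The evidence covers one phage and host, so she must check her own. She should plate one dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, on three independent occasions, holding everything else constant. Titer equals plaques ÷ (mL plated × dilution). If log titers level off between 0.3% and 0.2%, she can adopt 0.3% and keep that recipe thereafter.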